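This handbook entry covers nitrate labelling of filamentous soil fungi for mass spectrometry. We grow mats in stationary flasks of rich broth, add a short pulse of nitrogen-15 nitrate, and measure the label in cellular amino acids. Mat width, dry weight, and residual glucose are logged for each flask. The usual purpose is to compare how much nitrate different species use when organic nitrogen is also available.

A rushed comparison can call a species a heavy nitrate user when it has merely exhausted its amino acids. Weight still rises after exhaustion, and glucose may persist.

1. Fix broth batch and depth, and save uninoculated medium, because these define the starting supply.
2. Pilot each species across 10–80% surface coverage. Half the amino acids can be gone by 20%, but this oomycete guide needs recalibrating for fungi.
3. Filter the broth, precipitate protein, and measure free amino acids and ammonium by analyzer, since plain ninhydrin detects both together. Divide spent by reference concentration to obtain the fraction remaining.
4. Time the pulse so that about half or more remains at harvest. Pool small mats, because waiting for tissue consumes the supply.
5. Freeze and assay broth from every flask, since inocula vary in vigor.
6. Apply a preset window to exclude depleted flasks. A range of 40–70% is sensible but untested, so check younger cultures too.
7. Confirm and report similar residual concentrations, because species react differently to shortage.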